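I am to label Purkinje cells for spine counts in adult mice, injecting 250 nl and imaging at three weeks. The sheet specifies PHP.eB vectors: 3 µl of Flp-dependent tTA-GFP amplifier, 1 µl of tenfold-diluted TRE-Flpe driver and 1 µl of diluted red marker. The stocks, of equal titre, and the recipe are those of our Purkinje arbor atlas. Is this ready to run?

An inherited dose makes me pause. An input that is ample for one target can fall below another's threshold, leaving capable cells apparently inert. Hippocampal mixtures give Purkinje cells 30–300 times too little driver, probably because their feedback loop is harder to start.

For that to catch me, though, the dose must have come from a more responsive cell type. Mine comes from Purkinje cells, with these very stocks. Counting spines instead of tracing branches changes nothing about activation.

The arithmetic agrees: 0.1 µl of driver stock against 3 µl of amplifier is 1:30, the Purkinje ratio, with the amplifier properly concentrated at 60%. I will mix it as written, inject, and image native fluorescence in well-separated cells.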